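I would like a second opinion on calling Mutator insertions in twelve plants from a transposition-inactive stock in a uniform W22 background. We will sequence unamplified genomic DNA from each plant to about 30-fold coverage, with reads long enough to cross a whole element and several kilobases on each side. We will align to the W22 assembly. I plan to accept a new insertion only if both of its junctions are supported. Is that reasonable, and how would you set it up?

Yes, require both junctions.

That rule causes trouble when flanks are recovered by PCR outward from the element. In maize Mutator libraries made by high-cycle nested PCR, about a quarter of sites show only one end and counts range over several-hundredfold, although an insertion detected in both its row and column pools usually agrees within twofold. With those data, a workable course is to accept either end in one row and one column sampled from opposite leaves. One then checks about 20 one-ended or weak calls in several siblings each, keeping the class if it confirms about as well as strong calls.

Your DNA is unamplified, and a spanning read carries both ends on the same molecule. Both flanks also match your reference, since it is the same inbred. A real insertion should therefore show both junctions together, and you can proceed in the ordinary way.

1. Align each plant's reads to the W22 assembly, and collect those with a large insertion or a split alignment.
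2. Compare the inserted sequence with known Mutator elements, and check for a terminal repeat at each end.
3. Require both flanks to align uniquely, in a consistent orientation, to adjoining positions at one locus.
4. Cluster the reads by position and build a consensus for each site. Look for the nine-base target-site duplication in that consensus, as single reads can contain errors.
5. Require several independent spanning reads. Three is a reasonable starting minimum at your depth. A read that simply stops inside the element can support a site, but should not establish one.
6. Genotype each plant by comparing reads that carry the element with reads that cross the empty site. Expect a mixture in heterozygotes, and essentially only insertion reads in homozygotes.

Report the sites that pass these steps, and leave candidates with only one junction out of your call set.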